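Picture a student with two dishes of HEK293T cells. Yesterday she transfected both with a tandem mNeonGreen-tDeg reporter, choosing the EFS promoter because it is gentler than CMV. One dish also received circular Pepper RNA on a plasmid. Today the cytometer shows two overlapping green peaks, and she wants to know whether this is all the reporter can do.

It can probably do much better. Darkness depends on the cell destroying unbound reporter fast enough, and even EFS can apparently make it too quickly. The control fills up, leaving roughly twofold contrast. She should try UbC, where around tenfold is realistic, alongside the weaker miniCMV, which sacrifices some signal. For each, she divides mean fluorescence with Pepper by the mean without, keeping Pepper expression comparable. She then picks the highest ratio with a nearly dark control and usable signal. The evidence for this ranking is narrow, which is why she tests both.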